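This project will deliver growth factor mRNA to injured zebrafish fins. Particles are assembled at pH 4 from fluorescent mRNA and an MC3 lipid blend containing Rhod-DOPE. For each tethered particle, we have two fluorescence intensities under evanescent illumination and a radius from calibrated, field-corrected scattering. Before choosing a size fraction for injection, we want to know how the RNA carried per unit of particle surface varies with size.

Surface area will be calculated as 4πr² from the scattering radius. Rhodamine will not serve as the denominator, since we expect it to report volume. Anionic Rhod-DOPE is probably trapped with the RNA by protonated MC3 during assembly. RNA/rhodamine would then stay almost level even if RNA per area doubled with each doubling of radius.

Each fluorescence value will first be divided by the particle average of exp(−z/d), with z the height and d the intensity decay length. RNA-free particles will be reported separately. Regressing log intensity on log radius will give the RNA slope a and the dye slope b. Between two sizes, RNA/rhodamine changes by (r₂/r₁)^(a−b), whereas our endpoint changes by (r₂/r₁)^(a−2).

As a check that largely avoids sizing error, we will plot log rhodamine against log RNA. Given uniform loading, a slope of 1 supports volume labelling and 2/3 supports surface labelling.

Support for volume scaling is limited to a narrow range of MC3 formulations, and the charge explanation is unproven. A parallel batch with fluorescent PEG-lipid will therefore test whether we recover b near 2.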